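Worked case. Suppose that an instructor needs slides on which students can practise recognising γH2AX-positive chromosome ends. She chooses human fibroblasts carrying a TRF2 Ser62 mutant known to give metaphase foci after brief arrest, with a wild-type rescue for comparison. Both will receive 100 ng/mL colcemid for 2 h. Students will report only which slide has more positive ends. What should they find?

A TRF2 mutant and a short arrest bring to mind a problem of attribution. Early foci are usually assigned to interphase because mitotic deprotection takes about four hours, and some Ser62 substitutions seem to shorten that delay. Damage acquired in mitosis is then given the wrong origin.

That mistake requires a claim about origin, and this exercise makes none. The mutant's foci may well form during the arrest, but a positive end counts the same whenever it arose. Students should find more on the mutant slide. The instructor can prepare the usual 2 h spreads and have the class compare mean foci per metaphase.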